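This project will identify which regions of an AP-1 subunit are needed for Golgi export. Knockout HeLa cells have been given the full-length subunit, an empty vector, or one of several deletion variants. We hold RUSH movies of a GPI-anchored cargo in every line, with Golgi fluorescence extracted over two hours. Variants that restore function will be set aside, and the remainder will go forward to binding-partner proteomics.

**Rationale.** The existing curves cannot classify variants. Cells lacking AP-1 can empty the Golgi at normal speed through microtubule-dependent, apparently unsorted tubules, so an inactive variant could pass as a rescue.

**Additional data.** Every line will be imaged with and without 10 µM nocodazole, applied four hours before release and maintained. A Golgi marker will define all stacks. Arrival will be measured separately, because late arrival can imitate slow exit.

**Primary measure.** We will fit F(t) = A·exp(−t/τ) + C from the peak and calculate τ(variant)/τ(full-length) within each condition and independent experiment. Traces without a decline will be reported as fraction retained.

**Validity.** Classification will proceed only if, in nocodazole, full-length cells export and empty-vector cells are clearly slower.

**Carriers.** Without nocodazole, we will co-release the cation-dependent mannose 6-phosphate receptor and score tubules containing both cargoes. Evidence for such mixing is limited, so our own controls must validate this score.

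**Decision.** Rescue requires control-like exit in nocodazole and no excess shared tubules. Other variants advance to proteomics. Ratios will not be interpreted as shares of normal traffic.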